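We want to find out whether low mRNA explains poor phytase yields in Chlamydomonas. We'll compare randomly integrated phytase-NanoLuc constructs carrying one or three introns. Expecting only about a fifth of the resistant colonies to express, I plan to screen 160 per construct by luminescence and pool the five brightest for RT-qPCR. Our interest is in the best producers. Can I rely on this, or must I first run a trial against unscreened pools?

Yes, you can go ahead without a trial. Pooling the most active clones works for this kind of comparison, revealing mRNA differences that RT-qPCR can miss in unscreened pools where few clones express.

Your screen will also check that estimate of a fifth. Labs get very different proportions, from a few percent to a large majority, so count the wells that clearly exceed the untransformed parent. If either construct leaves you short of positives, enlarge both screens equally. The best five from a bigger search would have an unfair advantage.

Rank the clones by luminescence after subtracting the parent's signal and dividing by chlorophyll fluorescence. Retest your choices once they are expanded, since expression can be lost. Mix equal cell numbers, extract RNA from about 3 × 10^7 cells and treat it with DNase. Accept only amplification well separated from the parental and no-reverse-transcriptase controls.

For each pool, ΔCq is phytase Cq minus GBLP Cq. The three-intron ΔCq minus the one-intron ΔCq is ΔΔCq, and the fold change is 2^(−ΔΔCq). Present that as the mRNA difference between your best producers, with the percentage of positive clones as a separate result.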